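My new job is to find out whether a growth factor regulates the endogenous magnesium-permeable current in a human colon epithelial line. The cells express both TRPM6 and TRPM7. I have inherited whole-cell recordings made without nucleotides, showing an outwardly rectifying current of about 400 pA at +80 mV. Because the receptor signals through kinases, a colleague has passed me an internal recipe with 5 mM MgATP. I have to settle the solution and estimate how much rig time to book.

The first thing I need to know is how much current that recipe would leave. It is tempting to expect all of it, since overexpressed TRPM6/TRPM7 heteromers are reportedly insensitive to MgATP. Native protection is only partial, though. In mouse trophoblast stem cells, TRPM6 raises the IC50 from about 1.5 mM to just 3.2 mM.

I'll start with I = I0 / (1 + ([MgATP]/3.2)^1.8), with concentration in mM, assuming complete block at saturation. My 400 pA becomes about 360 pA at 1 mM, 280 pA at 2 mM and only 120 pA at 5 mM. If TRPM6 is scarce here, 5 mM could leave nearer 40 pA. These parameters come from a single mouse cell type, so they are only a first guess for human colon cells.

My aim is to supply kinases while keeping a measurable current, so I'll try 1.5 mM, which should leave about 80%. The curve can't tell me whether that is enough for the pathway. I'll need a positive control showing that signalling still works in dialysed cells.

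Free Mg2+ inhibits separately, with an IC50 around 0.6–0.7 mM. I'll calculate it and match it across solutions, while still expecting MgATP to inhibit.

Next I'll alternate nucleotide-free and candidate pipettes on the same days. I'll read the plateau at +80 mV at around 400 seconds, since external divalents keep inward current tiny. If the ratio is far from 0.8, I'll titrate MgATP and fit my own curve.

To check identity, I'll look for outward rectification and suppression by high internal Mg2+. Inhibition by MgATP won't mean that these channels lack TRPM6.

Only then will I calculate cell numbers and book the rig, using the mean and variance in the final solution. Leak and noise take a larger share of a smaller current, so the inherited recordings could make my power look better than it is.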